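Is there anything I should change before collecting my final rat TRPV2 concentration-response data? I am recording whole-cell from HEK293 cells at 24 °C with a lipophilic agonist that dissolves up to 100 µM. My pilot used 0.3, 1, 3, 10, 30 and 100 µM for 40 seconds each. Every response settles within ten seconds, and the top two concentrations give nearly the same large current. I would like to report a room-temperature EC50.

Your design is suitable as it stands. Trouble arises with rat TRPV2 when a weak agonist runs out of solubility while its responses are still small and slow. Timed applications then miss steady state, and the remedy is one agonist-free heat ramp to about 60 °C followed by dosing at a constant 42 °C. Your currents settle within ten seconds of a 40-second application and saturate within the soluble range, so heating is unnecessary. It would also change the conditions your EC50 describes.

Go ahead with the ordinary procedure.

1. Keep the bath at 24 °C. Use calcium-free solutions, with 5 mM EGTA outside and 10 mM in the pipette, to limit calcium-dependent desensitization.
2. After break-in, hold at 0 mV and run a voltage ramp from −100 to +100 mV at 0.4 V/s once per second. Wait for a stable baseline.
3. Apply your six concentrations in ascending order for 40 seconds each, keeping the solvent percentage constant. Change coverslips between cells so that each starts unexposed.
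4. Confirm that each response is flat, average its last few sweeps, and subtract the baseline.
5. For each cell, fit I = Imax/[1 + (EC50/c)^h]. Here Imax is the maximal current, c is concentration and h is the Hill coefficient. Treat −100 and +100 mV separately, because apparent potency can depend on voltage.
6. Check that the upper end levels off in each cell, and add concentrations near the midpoint if it is poorly covered.
7. Run vehicle applications of equal duration to detect drift, and test untransfected cells for currents unrelated to TRPV2.

Summarize log EC50 across cells with a confidence interval, and state the voltage and the 24 °C recording temperature alongside it.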